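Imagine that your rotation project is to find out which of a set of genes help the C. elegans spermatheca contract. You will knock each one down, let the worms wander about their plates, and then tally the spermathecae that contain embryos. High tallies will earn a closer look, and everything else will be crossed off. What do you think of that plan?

A worm physiologist would notice that those animals were wandering freely. Knock down gpb-2 and such worms give a normal tally, but immobilize them and about half their transits fail, while controls manage perfectly well. If body movement helps empty a weak spermatheca, that would account for the difference. Whatever the reason, your plan would lose this gene, and perhaps others. So let high tallies move genes forward. For the rest, film ovulations in immobilized worms, compare failures with identically mounted controls, and cross off nothing that you haven't watched.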